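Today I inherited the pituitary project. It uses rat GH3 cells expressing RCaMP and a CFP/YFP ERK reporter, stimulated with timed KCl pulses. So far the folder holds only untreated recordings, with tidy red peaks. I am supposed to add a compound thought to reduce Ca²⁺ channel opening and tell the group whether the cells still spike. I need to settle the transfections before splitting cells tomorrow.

What would a flat red trace tell me? With RCaMP's roughly micromolar Kd, smaller spikes and absent spikes could look identical. I therefore need sister dishes carrying RCaMP and YC-Nano50 (Kd about 50 nM), without the spectrally overlapping ERK reporter. I'll pulse both sets identically, with and without compound, and check that both indicators follow untreated pulses. My criterion will be reversible yellow/cyan rises, timed to KCl and exceeding buffer-only changes. If only YC-Nano50 responds, spikes persist in those parallel cells. If nothing responds, I'll check for resting saturation before reporting none detectable.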